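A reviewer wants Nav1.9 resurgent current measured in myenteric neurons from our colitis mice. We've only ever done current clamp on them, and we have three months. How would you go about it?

I'd measure Nav1.9 resurgent and persistent current separately in the same cells. Expect resurgence to peak about 2 ms after repolarisation. Current that grows over tens of milliseconds and persists is probably window current, so neither call it resurgent nor subtract it as baseline. Check these timings, as I don't know of an established Nav1.9 resurgent current in myenteric neurons. The reviewer may mean persistent, the channel's signature. Ask the editor now, but start regardless.

Allow one month to establish voltage clamp, six weeks to collect data and two to write.

- Use dissociated colonic myenteric neurons within a day, before neurites spoil the clamp. Target large cells, since Nav1.9 is mainly in Dogiel type II neurons.
- Start with an internal of 130 mM CsF, 10 NaCl, 10 EGTA and 10 HEPES. Use normal bath sodium with 500 nM TTX, 20 mM TEA and low calcium, plus 100 µM cadmium.
- Use 2 to 3 MΩ pipettes and 70 to 80% series resistance compensation. Record at a fixed time after break-in, because Nav1.9 grows and shifts negative in fluoride.
- For persistent current, hold at −100 mV and give 200 ms steps from −80 to 0 mV, at least ten seconds apart. Look for slow current around −60 to −40 mV. A fast TTX-resistant component is probably Nav1.5.
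- For resurgent current, hold at −120 mV, step to +30 mV for 20 ms, then to between +10 and −100 mV for 100 ms. Expect the largest hump near −85 mV. Repeat with a longer prepulse, and require a rise and decay, because Nav1.9 inactivates so slowly that ordinary tails can mislead you.
- Measure in a fixed early window, starting by about 4 ms as tails allow and ending before the slow current develops. Extend repolarisation to 1 s to check that the hump decays while the slow current persists.

Aim for 15 to 20 cells from five or six mice per group, interleaved, blinded and analysed with mouse accounted for. Schedule the colitis cohorts now, and practise on DRG neurons. Few show Nav1.9 resurgence unaided, so try 1 mM intracellular FHF2A peptide (residues 2 to 21) as a positive control. The usual Navβ4 peptide fails on Nav1.9. Knockout mice would give the firmest identification if you can borrow some; otherwise, call the current Nav1.9-like.

If you lack clean recordings by week four, bring in a voltage-clamp lab. Failing that, offer Scn11a RNAscope and soften the claim. A well-controlled absence of resurgent current also answers the reviewer.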